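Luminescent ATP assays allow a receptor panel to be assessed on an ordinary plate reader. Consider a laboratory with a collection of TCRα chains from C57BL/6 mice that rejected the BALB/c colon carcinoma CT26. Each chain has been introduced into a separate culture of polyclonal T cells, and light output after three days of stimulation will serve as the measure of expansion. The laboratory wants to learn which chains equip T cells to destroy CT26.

Most investigators would first stimulate with arrested CT26 and keep the brightest cultures. However, ATP reports cell abundance, and T cells can kill without expanding detectably. Selection on tumor-driven growth alone may sacrifice roughly half of the useful chains.

Run two screens side by side, one with mitomycin-treated CT26 and one with mitomycin-treated BALB/c splenocytes. The latter provide the same MHC haplotype on professional antigen-presenting cells. Include syngeneic counterparts, responders alone, and stimulator-only wells for subtracting their ATP. Score each screen by ANOVA with Tukey's correction, requiring a chain to exceed its own backgrounds and the allogeneic responses of untransduced and vector-only cells.

One pass in either screen earns a killing test. Mix T cells 2:1 with untreated fluorescent targets and determine the propidium iodide-positive fraction of targets after 24 hours. Accept chains that kill CT26 significantly above control T cells and spare a syngeneic tumor.

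The size of the loss is poorly established and may shrink with sensitive readouts. Check it by tabulating both screens against killing, including some chains that failed both.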